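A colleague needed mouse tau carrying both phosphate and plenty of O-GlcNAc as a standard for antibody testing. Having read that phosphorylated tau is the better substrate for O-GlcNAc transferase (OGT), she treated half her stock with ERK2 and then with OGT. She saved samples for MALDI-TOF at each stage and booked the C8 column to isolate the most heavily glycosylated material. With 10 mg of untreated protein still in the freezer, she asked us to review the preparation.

The column is unlikely to deliver what she wants. Heavy phosphorylation improves glycosylation only about 1.4-fold, and even a handful of phosphates can eliminate detectable enrichment on C8. The likely reason is that the many phosphoforms blur the slight shift caused by the sugar. Her batch will probably keep its crude occupancy. Because O-GlcNAc hardly changes the total phosphate that ERK2 adds, she should use the frozen stock to glycosylate and enrich first. The behavior may vary with the tau construct, so a small portion should go through both the separation and the kinase reaction before she commits the rest.

1. She should incubate about 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days.
2. After 15 minutes at 75°C and centrifugation, the supernatant goes onto C8. She should run roughly 20–40% acetonitrile in 0.1% TFA over 25 minutes and cut narrow fractions.
3. For each fraction, the mean sugar count is (measured mass − unmodified mouse tau mass)/203 Da. Provided that this changes across the peak, she can pool from the richest fraction downward until she has enough protein.
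4. The poor fractions should be lyophilized, desalted into ammonium bicarbonate to remove acid, and lyophilized again. A second round of OGT and C8 supplies another rich pool to combine with the first.
5. Only then should she desalt the pool and treat it at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C.
6. Finally, she should heat, centrifuge, desalt and lyophilize, keeping all the tau. The further mass gain divided by 80 Da gives the phosphate count, which she should compare with a sugar-free control.

She can provisionally budget for about 3 mg averaging two sugars per molecule. The standard should be labeled as a mixture, since full occupancy at one site would require protein ligation.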